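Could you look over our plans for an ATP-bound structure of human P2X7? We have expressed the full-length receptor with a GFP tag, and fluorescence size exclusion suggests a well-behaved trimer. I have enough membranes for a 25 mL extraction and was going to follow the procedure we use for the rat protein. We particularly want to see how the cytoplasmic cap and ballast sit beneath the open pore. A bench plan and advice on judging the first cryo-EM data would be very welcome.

Make one change to the rat procedure: raise cholesteryl hemisuccinate (CHS) from 8 mM to about 17 mM at extraction, with dodecyl maltoside (DDM) at 40 mM. At the rodent level, human P2X7 can give a good map of the extracellular domain and pore with weak or absent density beneath them. A tidy trimer peak does not rule this out.

1. Prepare the detergent ahead of time. Your volume takes 511 mg DDM and 258 mg CHS Tris salt, which will need sonication to dissolve. Ready-made 5:1 or 10:1 blends contain far too little CHS for this 2:1 mixture.
2. Disperse the membranes with a homogenizer in 50 mM Tris at pH 8.0, 150 mM NaCl and 15% glycerol. Combine them with the detergent to reach 25 mL in total.
3. Rotate for 90 minutes and clarify at 186,000 × g for an hour, keeping everything at 4 °C. These settings are simply customary.
4. Carry out the affinity step in Tris-buffered saline plus 5% glycerol, 1 mM DDM and 0.2 mM CHS.
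5. Run the sizing column in 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM, then prepare your grids with ATP.
6. Collect a short dataset and sort it by 3D classification. Watch for otherwise similar classes with and without cytoplasmic domains, and score the batch by the proportion of complete particles.

Should incomplete particles be common, run a gel. If the protein is intact, return to the CHS concentration before concluding that opening makes those domains mobile. The 17 mM figure is a working value drawn from qualitative evidence and has not been optimized.

Finally, do not judge success by visible sterol. Two CHS molecules per subunit may appear in the outer leaflet of the apo closed receptor, but they have not been seen in the open state.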